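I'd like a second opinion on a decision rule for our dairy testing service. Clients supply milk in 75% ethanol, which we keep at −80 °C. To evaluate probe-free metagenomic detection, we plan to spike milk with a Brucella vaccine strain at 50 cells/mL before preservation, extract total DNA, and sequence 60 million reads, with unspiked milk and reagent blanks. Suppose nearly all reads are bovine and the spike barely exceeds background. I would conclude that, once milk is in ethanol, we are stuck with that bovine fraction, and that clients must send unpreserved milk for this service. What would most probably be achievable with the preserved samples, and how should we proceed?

Milk with 200,000 somatic cells per mL contains about a microgram of bovine DNA per mL, while 50 Brucella cells contribute under 0.2 picograms. That predicts roughly ten Brucella reads in 60 million. Fresh milk would do equally badly, so a weak result from total DNA would say nothing against ethanol. What matters is whether host DNA can still be removed before extraction.

Selective lysis followed by nuclease digestion was designed for fresh samples, where living bacteria shield their DNA. Ethanol kills bacteria and damages their membranes, which seems to exclude it. However, the method only requires that the envelope keep out an enzyme, and a cell that leaks small dyes may still exclude a protein of about 30 kDa. Ethanol leaves peptidoglycan standing and generally preserves bacteria as particles that can be pelleted. It also creates no crosslinks, so bovine chromatin should remain digestible.

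Residual ethanol could inhibit the nuclease, but it can be washed away. Ice damage should be small at this ethanol concentration. Precipitated casein could trap bacteria, which calls for dispersing the pellet without discarding the solids. The real uncertainty is how well the thin Gram-negative envelope protects DNA after both ethanol and detergent, and that can be measured.

Substantial host depletion is therefore more likely than not to be achievable. Tenfold to hundredfold enrichment would give roughly a hundred to a thousand target reads, even with most reads still bovine, although reliable detection at 50 cells per mL is less certain.

Keep accepting preserved milk and add a depletion arm: pellet, wash, lyse host cells gently, digest, inactivate the nuclease and extract. Compare split fresh and preserved spiked samples, carrying the planned blanks through, and measure absolute Brucella and bovine recovery by qPCR before sequencing. Require unpreserved milk only if depletion works in the fresh portions and fails in the preserved ones.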